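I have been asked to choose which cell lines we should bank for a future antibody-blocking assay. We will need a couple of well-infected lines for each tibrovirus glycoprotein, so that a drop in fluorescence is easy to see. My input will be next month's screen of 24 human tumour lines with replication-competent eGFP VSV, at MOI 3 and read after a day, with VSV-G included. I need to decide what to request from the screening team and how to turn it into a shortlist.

A line's response to VSV-G does not tell me how it will respond to another glycoprotein on this core. SNB-75 and RXF-393 both resist VSV-G, yet Beatrice Hill virus G infects them efficiently. If the team sends me only lines that passed a VSV-G check, some good assay hosts could be gone before I start.

So I need the complete grid, with every envelope tried on all 24 lines, plus uninfected backgrounds. Any line with a strong signal from any envelope remains a candidate.

What should I sort on? An antibody assay needs plenty of green cells to lose, and a ratio to VSV-G hides that. Imagine one line at 6% with my envelope and 0.5% with VSV-G, and another at 72% and 90%. Their ratios would be 12 and 0.8, and I would bank the much poorer host.

Lines that are dim with everything can go on an unresolved list, as I could not say why they fail.

I will request undivided percentages of positive cells, sort them separately for each glycoprotein, and bank the top two strongly infected lines for each.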